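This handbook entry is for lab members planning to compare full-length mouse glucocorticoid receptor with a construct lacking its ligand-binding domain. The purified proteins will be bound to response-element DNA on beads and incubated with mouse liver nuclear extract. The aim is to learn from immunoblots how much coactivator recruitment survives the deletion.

Choose each construct's input by how well it recovers a known coactivator in the finished pulldown. The truncated androgen receptor ARv7, on naked DNA in HeLa extract, recovers less coactivator at about four times its optimum. That is a reason to check our liver system before loading heavily.

1. Test no receptor and one quarter, one and four times the intended amount, because a single dose cannot reveal a decline. Give the full-length protein agonist.
2. Keep DNA, extract, timing and washes fixed, and blot for coactivator and retained receptor. DNA binding alone does not report recruitment, and removing free receptor does not prevent the ARv7 decline.
3. Extend a series that is still improving at an edge, since the optimum may lie outside it. Repeat any decline with a second preparation to exclude a batch peculiarity.
4. Record absolute recovery and background-subtracted recovery per retained receptor, since protein added need not stay bound.
5. Accept unequal masses, which are workable although not demonstrably more accurate than equal ones. Proceed with each construct's peak or lowest plateau input.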